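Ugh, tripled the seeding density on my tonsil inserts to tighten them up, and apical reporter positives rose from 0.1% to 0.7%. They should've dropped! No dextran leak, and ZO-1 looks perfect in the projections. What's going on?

Most likely, the extra cells have piled up above the sealed layer, where they're poorly polarized and easy to reach. Dextran still wouldn't leak, and projections hide the piling.

1. Reslice your existing ZO-1 stacks into side views, ideally with nuclei and reporter, and count integrated and overlying positives separately. If undosed inserts also show piling, return to your original density and rinse off unattached cells the morning after seeding. Positives on top could also have been expelled after entry, so check earlier time points and apical washes before discounting them.
2. If positives lie within the layer, crowding may have changed differentiation or increased extrusion. Compare 1x, 2x and 3x seeding from one donor, allowing an extra week to mature.

Tonsil epithelium naturally stratifies, so look for positives outside the barrier rather than just multiple layers. If you stratified yours deliberately, superficial cells are the target and should count. If imaging is ambiguous, rinse one insert firmly before dosing. A fall towards 0.1% points to loose surface cells.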